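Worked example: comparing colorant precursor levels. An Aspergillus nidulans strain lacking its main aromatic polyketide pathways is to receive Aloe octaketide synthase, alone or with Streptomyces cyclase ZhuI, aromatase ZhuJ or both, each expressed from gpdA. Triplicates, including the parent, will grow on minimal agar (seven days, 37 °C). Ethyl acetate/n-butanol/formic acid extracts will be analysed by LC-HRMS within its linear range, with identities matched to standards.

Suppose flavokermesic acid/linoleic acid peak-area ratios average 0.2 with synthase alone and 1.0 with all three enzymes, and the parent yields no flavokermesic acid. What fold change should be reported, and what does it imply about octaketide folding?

The ratio rises from 0.2 to 1.0, but linoleic acid is itself a fungal metabolite, so could ZhuI and ZhuJ have lowered the denominator? It would have to fall by 80% to explain the whole effect, whereas a 20% fall would still leave a fourfold gain. An octaketide and a C18 fatty acid each cost roughly eight malonyl-CoA, but both strains already carry the synthase, and ZhuI and ZhuJ consume none. Losing most of a major membrane fatty acid is therefore unlikely, and would show in your raw peak areas. The negative parent and deleted pathways also make a host source of flavokermesic acid unlikely.

The more relevant competition is between assisted folding and rapid spontaneous cyclisation to products such as SEK4 and SEK4b. If the added enzymes cannot keep up, shunt products will persist, which limits the gain without invalidating it. Detector saturation is excluded by your linear range.

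Report a fivefold increase in flavokermesic acid, normalised to linoleic acid, over synthase alone. Some octaketide folds appropriately without the bacterial enzymes, and the increase supports ZhuI and ZhuJ steering more through C7–C12 first-ring closure and the subsequent cyclisation. The single-enzyme additions will show what each contributes.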